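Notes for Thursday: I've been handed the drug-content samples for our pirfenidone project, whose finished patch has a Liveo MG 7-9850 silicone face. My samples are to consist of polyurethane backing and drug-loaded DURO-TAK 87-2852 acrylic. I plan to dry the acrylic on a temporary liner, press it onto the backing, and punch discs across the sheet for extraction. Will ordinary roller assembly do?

Which surfaces am I joining? Pressing fails in our patch when cured MG 7-9850 goes onto the pirfenidone acrylic, because that silicone stays behind on peeling. That layer has to go on wet and cure in place, above 10 mg/cm² for 20 minutes at 80 °C.

My discs don't include it, though. I'm only attaching dried acrylic to polyurethane, and a roller is the proper tool for that join. I'll press the sheet as usual, punch the discs, and send them for extraction.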